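Does a cell that receives a message necessarily act on it? Human B cells given the cytokine IL-13 promptly phosphorylate a signalling protein, STAT6. But some donors make much of a shortened receptor that allows this step while damping later responses, so they score deceptively well. Any early sign can promise too much when further requirements lie beyond it.

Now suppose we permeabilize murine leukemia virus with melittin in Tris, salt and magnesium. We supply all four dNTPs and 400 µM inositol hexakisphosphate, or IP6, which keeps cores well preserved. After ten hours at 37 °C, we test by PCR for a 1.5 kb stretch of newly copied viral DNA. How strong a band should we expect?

Our only ground for optimism is a preliminary success, which cannot vouch for later steps. The preserved core corresponds to phosphorylated STAT6, and long DNA to the cell's eventual response, so predicting from cores risks an overestimate.

In fact, expect a faint band or none. The analogy couldn't tell you this, but the reaction also needs millimolar ribonucleotides, by an unknown mechanism. GTP, UTP and excess IP6 hold cores together without restoring full synthesis. To get your band, add neutralized ATP or CTP to 6.7 mM and bring IP6 down to 40–80 µM.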